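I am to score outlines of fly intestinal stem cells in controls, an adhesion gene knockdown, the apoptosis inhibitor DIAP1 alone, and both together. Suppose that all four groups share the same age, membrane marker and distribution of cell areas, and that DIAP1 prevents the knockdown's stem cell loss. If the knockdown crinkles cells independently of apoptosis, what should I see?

I would be ranking groups on a score that might respond to size as well as damage. When a second trait feeds a score, whichever group has more of it looks more affected. Here that could happen, since DIAP1 can enlarge these cells by itself, and bigger cells have more convoluted outlines whatever their genotype. Protected cells could then look deformed merely by being big.

But that requires one group to be bigger than another, and my area distributions agree. There is no surplus of large cells to mislead me, so I have no need to match sizes.

I'll calculate form factor, 4π × area/perimeter², for every cell and compare gut medians as usual. I should see similarly low values in both knockdown groups, with DIAP1 alone scoring higher.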